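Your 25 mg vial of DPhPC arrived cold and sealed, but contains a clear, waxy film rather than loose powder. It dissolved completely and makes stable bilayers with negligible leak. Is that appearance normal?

Yes, that's normal. DPhPC's branched chains pack poorly and it readily picks up moisture, so it often looks like a clear, waxy film rather than a powder. Complete dissolution and stable, tight bilayers are the practical checks that matter, so carry on using it.

The film is awkward to weigh, so base your concentration on the stated 25 mg. A total of 2.5 mL of chloroform, for example, gives 10 mg/mL.

Store it at −20 °C in glass with a PTFE-lined cap, ideally in aliquots under argon or nitrogen, and let each vial reach room temperature before opening to avoid condensation. Mark the liquid level too, so you can spot evaporation.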